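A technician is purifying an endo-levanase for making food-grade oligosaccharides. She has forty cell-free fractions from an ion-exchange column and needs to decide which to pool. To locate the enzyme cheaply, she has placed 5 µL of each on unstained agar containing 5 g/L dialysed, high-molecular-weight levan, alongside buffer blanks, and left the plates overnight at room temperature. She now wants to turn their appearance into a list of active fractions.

Begin with how a zone forms. Enzyme diffuses from the drop, so digestion is greatest at the centre and declines outwards. An endo-enzyme first cuts long chains into intermediate fragments and only later reduces those to small sugars.

If every cut reduced light scattering, activity would always mean clearing. But partly digested levan can be cloudier than intact levan. The likely progression is unchanged, turbid, then clear. Fragment aggregation might explain this, although that is untested.

It follows that a fraction achieving partial digestion can leave a turbid disc, while a concentrated one can leave a clear centre with a turbid rim. Pooling only the fractions that clear could therefore discard much useful enzyme. Since appearance cannot identify products, they must also be examined directly.

1. Record turbid and clear zones separately, and retain fractions giving either.
2. Cut plugs beneath the drops, within each zone, at its border, far away and from the blanks. Melt them at 100°C.
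3. Load 0.5 µL of each on a silica thin-layer plate beside levan, fructose, sucrose, 1-kestose and nystose.
4. Develop twice in chloroform, methanol and water (90:65:15 by volume) in a fume hood.
5. Dip in water-saturated butanol containing 3% urea and 1 M phosphoric acid, then heat at 120°C for 10 minutes.
6. Look for an oligosaccharide ladder missing from distant and blank plugs, which supports endo-cleavage. Intact levan remains at the origin. Fructose alone suggests exo-cleavage, but prolonged endo-digestion also accumulates fructose and disaccharide, so resolve doubts with a liquid time course.
7. Pool confirmed fractions according to their initial rates of reducing-sugar release.

The progression rests on limited evidence, and no clearing dose is established, so a zone cannot be converted into an enzyme amount. Check one plate chromatographically with your own enzyme and levan before scoring the rest.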